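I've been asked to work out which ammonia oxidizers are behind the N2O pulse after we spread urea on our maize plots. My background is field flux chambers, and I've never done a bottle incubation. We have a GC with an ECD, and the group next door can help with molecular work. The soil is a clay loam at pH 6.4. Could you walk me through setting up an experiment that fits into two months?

Use selective inhibitors in soil microcosms, backed by qPCR.

1. In weeks 1 and 2, sieve fresh topsoil and preincubate at 50% water-filled pore space. Practice gas dosing and leak-test 120 mL serum bottles.
2. In weeks 3 to 5, incubate 15 g portions at 60% and 25 °C. Run four replicates each of unfertilized soil, urea (100 mg N/kg), urea with octyne (4 µM dissolved, inhibiting bacteria), and urea with acetylene (0.01% headspace, inhibiting archaea too). Much more acetylene blocks N2O reduction.
3. Measure N2O every day or two, then vent and redose. Harvest spare bottles at the start and weekly for nitrate and DNA.
4. Finish with archaeal, bacterial and comammox amoA qPCR.

Urea minus octyne estimates bacterial N2O, and octyne minus acetylene approximates archaeal. Octyne generally works well in soil, but if bacterial amoA rises under it, treat the archaeal figure as an upper bound. Substantial emission under acetylene suggests denitrification.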